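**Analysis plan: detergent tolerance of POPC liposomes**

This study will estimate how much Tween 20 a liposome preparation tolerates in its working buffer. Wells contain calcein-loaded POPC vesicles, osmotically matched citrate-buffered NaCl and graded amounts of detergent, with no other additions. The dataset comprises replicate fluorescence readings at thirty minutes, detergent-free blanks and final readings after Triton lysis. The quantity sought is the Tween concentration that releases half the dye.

We will use the saline blank as usual. A parallel sucrose assay is needed before blaming leakage on particles such as citrate-stabilised gold, which can act jointly with NaCl even when the salt-only control is flat. These wells contain no such particles, and the detergent disrupts bilayers without needing salt, so no second medium is planned. Percentage release will be 100 × (F − Fblank)/(FTriton − Fblank), using the sample, blank and lysed readings. We will fit release against concentration and report the half-release point, with its confidence interval, for this buffer.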